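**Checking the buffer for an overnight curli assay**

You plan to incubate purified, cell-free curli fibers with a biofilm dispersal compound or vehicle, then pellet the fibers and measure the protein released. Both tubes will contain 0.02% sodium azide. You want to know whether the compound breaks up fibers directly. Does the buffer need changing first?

No change is needed. A dose this small falls short when the aim is to shut down a living biofilm, where day-old *Salmonella* needs roughly 6% azide for 2 hours. Your tubes hold purified protein, so there are no biofilm cells to arrest. The azide simply prevents contaminants from growing overnight, and 0.02% is an ordinary amount for that job. Raising it would add needless salt and toxicity. Keep the recipe, and read protein release above the vehicle level as evidence of direct action on the fibers.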